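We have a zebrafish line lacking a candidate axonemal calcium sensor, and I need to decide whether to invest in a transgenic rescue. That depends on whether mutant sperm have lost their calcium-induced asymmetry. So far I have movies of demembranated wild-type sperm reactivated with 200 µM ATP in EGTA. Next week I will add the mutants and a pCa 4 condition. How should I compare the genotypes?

A quick comparison could show both genotypes motionless in calcium, hiding any difference between them. Higher ATP accelerates beating but reactivates fewer sperm, especially at pCa 4, where 150–200 µM can stop them all. Your EGTA movies cannot reveal this.

Settle the ATP concentration first. Reactivate wild-type sperm at 50, 100, 150 and 200 µM ATP, in both 0.1 mM EGTA and 0.1 mM CaCl₂. Include 50 µM ADP throughout to reduce variation in frequency. Count the fraction beating separately from speed, and take the level giving the most steady beaters in calcium. Expect about 50 µM, although evidence for the cutoff is limited and your buffer may shift it. Use that level for all four groups.

Then film head-attached cells at about 100 frames per second and trace at least five frames across one cycle. Fit pooled tangent angle against arc length, θ(s) = κs + b, and compare the calcium-induced change in |κ| between genotypes, reporting fractions beating too. A smaller rise in steadily beating mutants would support attempting the rescue.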